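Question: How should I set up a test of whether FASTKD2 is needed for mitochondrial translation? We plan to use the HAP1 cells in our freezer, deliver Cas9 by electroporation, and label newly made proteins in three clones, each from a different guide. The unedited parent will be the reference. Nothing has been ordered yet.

Best answer: Off-target cutting is the usual concern, but three different guides are unlikely to share an accident.

What you haven't established is that the thing you're removing is there. If it isn't, removal changes nothing, and every replicate agrees.

Some HAP1 stocks have no detectable FASTKD2 mRNA or protein, although laboratories differ and others appear to express it. In a silent stock, your clones would translate normally and you would wrongly call the gene dispensable.

Before ordering guides, measure all six FASTK family members in your own cells by RT-PCR and immunoblot. Run 143B alongside as a FASTKD2-positive line, and blot enriched mitochondria as well as whole lysate, with a mitochondrial loading control. If FASTKD2 is absent, edit an expressing line, or introduce the gene and compare with empty vector. Once you have clones, blot the family again, because losing one member can lower or raise another.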